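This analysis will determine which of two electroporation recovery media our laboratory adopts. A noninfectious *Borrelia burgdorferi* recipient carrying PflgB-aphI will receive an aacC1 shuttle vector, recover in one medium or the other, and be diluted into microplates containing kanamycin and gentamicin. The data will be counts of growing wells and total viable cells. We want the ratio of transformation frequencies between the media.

Positive wells must first represent transformants. PflgB-aphI can increase gentamicin tolerance approximately fourfold, so at the conventional 40 µg/mL, the ratio could merely reflect parental survival. We will titrate this recipient beforehand and fix gentamicin at a fully inhibitory dose, at least 80 µg/mL, that an aacC1 control readily tolerates. Kanamycin will remain at 200 µg/mL.

Because dense, prolonged selections may behave differently, analysis requires blank density-matched no-DNA plates and PCR confirmation. We will then calculate transformants per well as −ln(fraction of negative wells), divide by viable cells seeded per well, and compare media.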